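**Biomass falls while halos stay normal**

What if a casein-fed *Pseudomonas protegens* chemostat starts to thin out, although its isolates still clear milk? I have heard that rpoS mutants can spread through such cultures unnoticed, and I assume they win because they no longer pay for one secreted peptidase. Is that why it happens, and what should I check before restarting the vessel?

In *P. aeruginosa* PAO1, these mutants make normal halos, grow poorly alone through lack of the aminopeptidase PaAP, and beat cooperators when rare. Their edge plausibly comes from borrowing PaAP while economising on the entire RpoS regulon, perhaps aided by derepressed functions. In your species they are only suspects.

Patch about 90 halo-formers, the ancestor and its rpoS null onto ammonium-free M9 agar with 0.5% each of N-acetyl-L-glutamate and sodium pyruvate. After 24 hours at culture temperature, sequence rpoS in weak growers, or in a random sample if the controls match. Restart from rpoS-intact stock that thrives alone on casein.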